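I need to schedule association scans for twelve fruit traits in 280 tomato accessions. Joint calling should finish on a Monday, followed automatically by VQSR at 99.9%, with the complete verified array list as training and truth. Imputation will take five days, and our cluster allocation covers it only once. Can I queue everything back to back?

An unbroken queue means that nobody sees how the externally certified examples look in our own data. Real positives can give bad readings, and a filter built to keep those readings probably keeps their false lookalikes.

For us, that means badly called array markers training VQSR and dragging its cutoff down. I could spend our only imputation run on many spurious SNPs, then carry them into all twelve scans.

I'll put a pause after joint calling, because verified markers still have to pass hard filters on our annotations. I'll extract their records, inspect the distributions, and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3. The survivors become both training and truth for recalibrating the raw calls. Since the benefit rests on indirect evidence, I'll allow a day to check clustering and linkage decay against our deepest samples before releasing the imputation job.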